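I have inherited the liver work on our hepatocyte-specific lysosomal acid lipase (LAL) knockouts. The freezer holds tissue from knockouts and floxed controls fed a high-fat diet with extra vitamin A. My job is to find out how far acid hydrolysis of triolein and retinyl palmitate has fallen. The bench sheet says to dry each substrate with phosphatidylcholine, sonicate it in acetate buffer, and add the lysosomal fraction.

What would that sheet actually measure? It provides no negatively charged phospholipid, so LAL would be underactive in my controls while the other acid lipases carried on. I might see no loss at all, however many livers I used.

I will therefore emulsify with 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar, plus 17 µM bis(monoacylglycero)phosphate, starting with 300 µM triolein. The old recipe can serve for examining the other lipases. Little is established about how diet affects the masking, so I will pilot both recipes on the same fractions, then repeat with retinyl palmitate. I expect the charged one to widen the gap.

I also need vehicle, Lalistat 2 and orlistat tubes, with each inhibitor at 20 µM. Whatever Lalistat removes is my LAL estimate, and I will tabulate the rest as an absolute rate. Orlistat should remove most of the total.

Some Lalistat sensitivity in these knockouts would make sense, because other cells still make LAL and may supply hepatocytes. These livers will be fatty, so I must verify lysosomal enrichment too.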